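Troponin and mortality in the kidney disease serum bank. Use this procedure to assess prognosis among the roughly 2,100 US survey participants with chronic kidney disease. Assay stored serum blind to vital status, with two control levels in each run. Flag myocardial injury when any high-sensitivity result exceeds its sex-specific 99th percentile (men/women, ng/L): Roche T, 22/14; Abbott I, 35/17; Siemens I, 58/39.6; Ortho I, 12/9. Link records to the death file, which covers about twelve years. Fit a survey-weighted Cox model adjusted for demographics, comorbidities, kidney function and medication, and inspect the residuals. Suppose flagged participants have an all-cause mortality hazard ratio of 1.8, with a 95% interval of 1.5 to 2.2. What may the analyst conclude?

Troponins T and I are both released from injured heart muscle. The assays use different antibodies and calibrators, so their concentrations are not interchangeable, but this procedure never pools concentrations. Each result is judged against its own assay's reference limit.

The assays will still flag somewhat different people, with troponin T usually flagging more in kidney disease. Could that mixture create a misleading association? The same rule applies to everyone, blind to outcome, and adding low-risk people to the flagged group would tend to weaken the contrast. Risk may vary within the group, but the hazard ratio remains a valid summary for the group as defined.

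The analyst may conclude that, among US adults with chronic kidney disease, elevation on any of the four assays is associated with an approximately 80% higher hazard of death over about twelve years, independently of the adjusted factors, including kidney function. The interval is compatible with an increase of 50% to 120%. Report this as a prognostic association, stating the flagging rule alongside it.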